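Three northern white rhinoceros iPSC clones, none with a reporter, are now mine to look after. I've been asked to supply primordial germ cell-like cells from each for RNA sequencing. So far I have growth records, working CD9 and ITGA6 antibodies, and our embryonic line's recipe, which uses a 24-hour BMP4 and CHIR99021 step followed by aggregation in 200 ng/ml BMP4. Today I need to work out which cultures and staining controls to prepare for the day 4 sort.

What will these cells have seen before I aggregate them? They will have had BMP4 plus WNT activation, possibly all the added BMP they need. Another 200 ng/ml could hold them back, however well it suits the embryonic line. That makes aggregates without BMP4 a possible source of my samples, and I mustn't use them to define negative staining.

I'll keep the first step intact and split each clone across 0, 15, 50 and 200 ng/ml, with the same number of wells at every dose. Undifferentiated cells and fluorescence-minus-one controls will guide my CD9 and ITGA6 gates.

The double-positive fraction may be less than half real germ cell-like cells, so I'll stain sorted cells from each dose for SOX17, TFAP2C and POU5F1, and check for NANOS3 expression and reduced SOX2. Then I'll compare percentages and yields, multiplying the verified fraction by live cells per aggregate.

If zero comes out ahead, I'll use it. Little is known about how widely this happens, so each clone gets its own decision and a confirming run.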